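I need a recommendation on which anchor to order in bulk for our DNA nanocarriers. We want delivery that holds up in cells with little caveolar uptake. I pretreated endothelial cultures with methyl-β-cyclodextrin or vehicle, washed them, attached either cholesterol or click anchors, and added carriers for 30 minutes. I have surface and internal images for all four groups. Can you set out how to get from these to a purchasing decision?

Start with the surface images, because they determine what the internal ones mean. Expect pretreatment to lower both signals, potentially with either anchor. Cyclodextrin extracts membrane cholesterol and may particularly hinder cholesterol anchoring. Simply buying whichever anchor retains more internal signal could mean rejecting one as caveolae-dependent when it merely attached badly.

For each chemistry, remove background and work out the fraction of vehicle signal remaining per cell at the surface (S) and inside (I). When I is near S, poorer attachment may be the whole explanation. When I is far lower, entry probably suffered too.

Don't base the order on I/S alone, as binding and uptake don't change in proportion. Run one more plate with graded amounts of each anchor under vehicle, keeping buffer and sequence of additions constant. Draw internal-versus-surface curves and see how far below them cyclodextrin-treated cells lie. Include a viability check and a fluorescent complementary strand to measure anchor loading.

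Provisionally favour good delivery with little shortfall from the curve. These controls remain unvalidated and cyclodextrin isn't specific to caveolae, so try a small batch in your intended cells first.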